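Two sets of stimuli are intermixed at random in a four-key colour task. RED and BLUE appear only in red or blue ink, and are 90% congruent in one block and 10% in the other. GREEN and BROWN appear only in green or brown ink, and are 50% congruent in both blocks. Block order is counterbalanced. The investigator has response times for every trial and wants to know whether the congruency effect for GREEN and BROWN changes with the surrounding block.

Suppose a word retrieves the response from its latest appearance, saving b milliseconds when that response is required again. For a word shown in k colours and congruent with probability p, this happens with probability p on congruent trials and (1 − p)/(k − 1) on incongruent trials. Retrieval therefore adds

b × [p − (1 − p)/(k − 1)]

to the congruency effect. When the analysed words have different values of p across blocks, this term can mimic a change in control.

For GREEN and BROWN, however, k = 2 and p = 0.5 throughout. The term is b × (0.5 − 0.5) = 0 in each block. Evidence on how much retrieval explains is mixed, but here it cancels whatever b may be. You can verify the balance by tabulating match rates by congruency and block.

The standard analysis therefore stands. Fit a multilevel model to correct GREEN and BROWN trials with `cong * block_type` and the usual `cong * prev_cong` adjustment. A smaller congruency effect in the mostly incongruent block supports control that extends across items.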